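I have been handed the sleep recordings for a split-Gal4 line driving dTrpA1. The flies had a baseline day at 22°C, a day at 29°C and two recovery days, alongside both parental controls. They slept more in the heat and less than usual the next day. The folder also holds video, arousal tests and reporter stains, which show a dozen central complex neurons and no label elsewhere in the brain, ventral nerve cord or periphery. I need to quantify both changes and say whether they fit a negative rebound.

Could the two phases come from different cells? That happens when a driver also labels the nerve cord, so that brain neurons induce sleep while cord neurons cause the later drop. I would then repeat with tsh-Gal80 and test each phase separately. But these stains cover the cord, and it is blank, so there is nothing to subtract.

I will go ahead as usual. For activation and recovery, I will take each fly's change from baseline and subtract the control change. If both effects hold against both parents, I will report them as consistent with a negative rebound.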